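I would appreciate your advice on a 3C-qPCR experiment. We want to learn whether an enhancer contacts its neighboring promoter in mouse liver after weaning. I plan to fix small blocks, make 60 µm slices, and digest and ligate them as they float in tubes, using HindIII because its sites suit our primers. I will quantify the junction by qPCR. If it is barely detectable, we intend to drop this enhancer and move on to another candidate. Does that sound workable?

A quick negative could make you discard a real contact simply because the chromatin was hardly cut. Like Hi-C, 3C needs restriction ends before it can form junctions. With MboI, floating sections of fixed mouse liver digest poorly above about 10 µm, and 60 µm is probably no exception. HindIII might shift that limit, so establish it with HindIII. Micrococcal nuclease is no stand-in, as it succeeds even in 50 µm slices.

Fix one block in 1% paraformaldehyde at 17°C for 4 h, quench it with glycine, and prepare equal tissue amounts at 10, 20 and 50 µm. After lysis, treat all three with 1.2% SDS for an hour at 65°C and 1% Triton X-100 for 15 min at 37°C. Digest overnight, then compare de-crosslinked DNA on a gel with enzyme-free controls. A thicker slice qualifies only if it is cut as thoroughly as the thinnest and ligates successfully too.

Your assay does not need whole nuclei, so make 8–10 µm your working thickness, and keep the enhancer under consideration until you have measured it in well-digested material.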